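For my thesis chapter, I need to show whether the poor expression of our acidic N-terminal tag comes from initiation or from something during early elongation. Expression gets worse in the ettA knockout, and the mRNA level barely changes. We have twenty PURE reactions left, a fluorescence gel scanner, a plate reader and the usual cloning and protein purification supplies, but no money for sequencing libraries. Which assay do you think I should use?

I'd use toeprinting with a fluorescent primer, read on your gel scanner. It distinguishes ribosomes at the start codon from those stalled a few codons later. The ettA result favours early elongation, but doesn't prove it. Acidic nascent chains can destabilise ribosomes, leaving no toeprint, so include ATPase-deficient EttA-EQ2, which stays bound and can capture them.

1. Make tagged and neutral-tag templates with identical leaders, and a Cy5 primer annealing about 100 nucleotides downstream of the start. Purify wild-type EttA, which PURE lacks, and EQ2 (both Walker B glutamates changed to glutamine). EQ2 is toxic, so repress it until induction.
2. Optimise primer extension and a dideoxy ladder before spending any PURE. Then use 5 µl reactions, which stretches your stock severalfold.
3. Translate each template for 15 minutes at 37 °C with buffer, with 5 µM EttA, with 5 µM EQ2, and with 50 µM retapamulin or thiostrepton to trap initiation complexes. Include RNA-only controls. EQ2 also traps at initiation, so try less if that is its only band.
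4. Extend, resolve on a 6 to 8% urea gel, and collect three replicates. Toeprints fall at +16 or +17, counting the first base of the P-site codon as +1.

A weaker drug-trapped start signal for the acidic tag indicates an initiation defect. Equal start signals with early stops, either relieved by EttA or revealed by EQ2, indicate elongation, provided the identically treated neutral tag lacks them. Capture by EQ2 doesn't itself prove drop-off.

If initiation looks normal but no stall appears even with EQ2, compare GFP fusions with synonymous, neutral and acidic tags in both strains on the plate reader. A defect that follows charge regardless of codons supports elongation.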